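A marker is known to be specific only among the cells and conditions that were examined. Elsewhere it may include strangers. In whole zebrafish larvae, sorting by the macrophage reporter mpeg1.1:GFP also gathers neutrophils and other cells that express the gene, so their RNA is mistaken for macrophage RNA. Measuring the reporter again cannot reveal the mixture.

**Apply it**

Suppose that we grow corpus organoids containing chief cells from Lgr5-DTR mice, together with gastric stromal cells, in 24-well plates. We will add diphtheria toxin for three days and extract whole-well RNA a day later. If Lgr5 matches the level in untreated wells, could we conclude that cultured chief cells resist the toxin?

Again, one gene defines a cell type under unfamiliar conditions.

| Part | Larvae | Organoids |
|---|---|---|
| Marker | mpeg1.1 | Lgr5 |
| Intended cells | Macrophages | Chief cells |
| Other sources | Cells already expressing it | Survivors, perhaps induced by stroma |
| Error | Purity overstated | Survival overstated |

Since the extra expression may arise only after killing, validating Lgr5 in untreated wells is insufficient.

Resistance would be unproven. In the mouse corpus, three daily doses can remove nearly all chief cells without lowering Lgr5 mRNA, probably because the remaining cells express more. Results differ among labs, and in culture this is only a suspicion. To settle it, fix treated and untreated sister wells at several times, count cells stained for gastric intrinsic factor, and inspect sections for cell loss. If the counts collapse while Lgr5 holds, score ablation by the counts.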